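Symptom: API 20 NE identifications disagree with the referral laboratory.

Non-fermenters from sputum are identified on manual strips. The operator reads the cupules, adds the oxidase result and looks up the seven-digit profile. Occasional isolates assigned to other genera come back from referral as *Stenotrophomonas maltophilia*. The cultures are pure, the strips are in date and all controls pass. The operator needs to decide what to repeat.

Retest oxidase with another manufacturer's product before using a new strip. Oxidase contributes to the profile number, and *S. maltophilia* can read positive with one product and negative with another. The lookup can therefore go wrong even when every cupule is right. Repeating the original test would repeat its bias, which routine controls are too clear-cut to expose.

1. Compare both products on *Pseudomonas aeruginosa*, *Escherichia coli* and several known *S. maltophilia*, preferably at least ten. Sample the same overnight blood agar growth and follow each product's reading time.
2. Let the product that gives negative *S. maltophilia* readings and correct controls decide disputed entries.
3. If the problem isolate is negative with that product, rebuild its profile, changing only oxidase. A confident, correct identification points to the oxidase step.
4. If both products are positive, leave the entry alone, because some strains really are positive. Never edit it to suit the referral report.

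Evidence for this effect is limited and comes from MicroScan. Look up both profiles to see how much it matters in your database.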